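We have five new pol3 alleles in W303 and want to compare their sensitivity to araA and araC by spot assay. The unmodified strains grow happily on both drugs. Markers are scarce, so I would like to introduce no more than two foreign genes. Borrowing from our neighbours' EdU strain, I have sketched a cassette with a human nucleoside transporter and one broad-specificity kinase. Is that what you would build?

I would give both slots to human kinases: adenosine kinase (ADK) for araA and deoxycytidine kinase (DCK) for araC. Your cells escape these drugs chiefly because the initial phosphorylation is inefficient. A transporter does not fix that, and DCK alone risks weak araA activation.

Integrate the pair at LEU2, make the strains Ade+ and Ura+, and spot on defined plates lacking thiamine, adenine, uracil and leucine, where native import is enough. Titrate from about 10–20 μM, seeking a dose that inhibits an engineered Pol δ proofreading mutant while sparing its engineered parent.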